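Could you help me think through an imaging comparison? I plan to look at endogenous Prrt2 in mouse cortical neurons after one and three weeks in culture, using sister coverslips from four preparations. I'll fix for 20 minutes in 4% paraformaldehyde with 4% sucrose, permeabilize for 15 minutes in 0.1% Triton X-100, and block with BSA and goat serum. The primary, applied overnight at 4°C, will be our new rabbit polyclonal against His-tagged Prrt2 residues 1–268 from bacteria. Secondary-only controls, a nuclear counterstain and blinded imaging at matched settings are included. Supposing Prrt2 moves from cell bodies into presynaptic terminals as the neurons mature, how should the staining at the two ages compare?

The antibody targets Prrt2's long cytoplasmic N-terminal region. Paraformaldehyde should retain this membrane-anchored protein, and mild Triton treatment should expose it in both cell bodies and terminals. A polyclonal against 268 residues is unlikely to lose all its epitopes through fixation or partner binding.

Cross-reactivity deserves consideration because the antibody is new, and secondary-only controls cannot test it. Antibodies against the His tag, bacterial contaminants or proline-rich motifs could add background. To hide the redistribution, that background would have to rival the Prrt2 signal, while mimicking it would require an abundant off-target that also accumulates at synapses. A long immunogen from a well-expressed neuronal protein makes predominantly specific staining the more likely outcome, although only loss of staining in knockout or knockdown neurons would establish this for the new reagent.

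Maturation itself also changes the picture. Synapse numbers and Prrt2 expression generally rise over this period, potentially severalfold, so more puncta or brighter fields alone would not demonstrate redistribution. Increased expression could even keep cell bodies fairly bright while their share of the signal falls. This affects the choice of measurement but should not reverse the expected pattern.

Under the stated supposition, one-week neurons should show relatively prominent cytoplasmic and perinuclear staining, with spared nuclei, some diffuse neurite signal and few puncta. Three-week neurons should show relatively weaker cell-body interiors and many puncta along axons, including boutons outlining the dendrites and somata of other cells. The useful comparison is the terminal-to-soma intensity ratio, which should rise with age, measured in unsaturated confocal sections that exclude boutons from the somatic region. A mouse or guinea pig antibody against synaptophysin or bassoon would identify the puncta as presynaptic, and a Prrt2-depleted control at both ages would support attributing an observed shift to Prrt2.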